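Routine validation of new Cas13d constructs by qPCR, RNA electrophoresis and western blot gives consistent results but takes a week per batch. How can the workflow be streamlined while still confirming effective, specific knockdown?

I would make qPCR the only routine test and reserve the full workup for the one or two best guides per target. Transfect three or four guides in 96-well format, harvest at 48 hours, and run one-step RT-qPCR on direct cell lysates with DNase treatment. Include a non-targeting guide, a proven positive guide and two reference genes. This gives an answer on day three.

Place the amplicon across the guide site where possible, since surviving cleavage fragments can hide knockdown. Confirm winners with a second amplicon elsewhere, because leftover guide RNA can interfere with reverse transcription across its binding site and exaggerate the effect.

Replace routine gels with a cotransfected, untargeted fluorescent reporter and cell counts. If either falls relative to the same enzyme with a non-targeting guide, suspect collateral cleavage. Watch the raw reference Cq values too, as normalisation can conceal general RNA loss. Keep electrophoresis for suspect RNA preparations, but don't use it to rank or reject orthologs: DjCas13d can disturb many genes with rRNA intact, while the usually cleaner hfCas13d occasionally fragments it. Compare enzymes by reporter loss at similar knockdown, adding RNA-seq for critical choices involving very abundant targets.

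Advance guides giving roughly 70 to 80% knockdown or better with unaffected controls. Blot once per target, usually at 72 to 96 hours, or later for stable proteins. Seeding a parallel 12-well plate and freezing the pellets saves repeating the transfection. Two independent guides giving the same phenotype remain your best routine evidence of specificity.

Before switching, run a few previously characterised constructs through the short workflow to confirm that they rank similarly.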